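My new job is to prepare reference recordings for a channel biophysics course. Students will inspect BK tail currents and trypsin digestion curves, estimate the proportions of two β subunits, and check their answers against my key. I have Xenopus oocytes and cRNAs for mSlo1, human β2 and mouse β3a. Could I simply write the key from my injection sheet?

Human β2 and mouse β3a will share oocytes, which gives β2 about six times the representation per nanogram. My sheet would make a wrong key.

I'll match β2 to α by weight and add 4, 8, 12 and 24 times as much β3a. Single-subunit patches will give me digestion time constants. Then I'll fit all the mixtures' digestion curves together using p = sQ2/(sQ2 + Q3), where Q2 and Q3 are my β2 and β3a doses and s is one common β2 advantage. The fitted β2 fraction, p, goes in the key.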